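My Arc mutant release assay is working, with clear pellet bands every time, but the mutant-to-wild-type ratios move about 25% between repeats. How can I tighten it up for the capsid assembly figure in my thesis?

A 25% spread is fairly normal for a pelleting assay read by western, so you may already have the precision you need. The biggest gain usually comes from calculating release as pellet Arc divided by lysate Arc, then comparing each mutant with wild type from the same transfection day and the same blot.

Next, run a twofold dilution series of wild type to check that you're in the linear range, as clear bands are often saturated. Use fluorescent detection if available. Keep plasmid preps, cell density and harvest time constant, mark where the pellet will sit, drain tubes identically and resuspend in a fixed volume for a fixed time.

To locate the noise, split one batch of medium across three spins and load each twice. Differences between duplicate lanes implicate the blot, and differences between tubes implicate recovery. If both are tight, the variation is between cultures and you just need replicates.

For the figure, fix the number in advance at four or five independent transfections, show every point with a 95% confidence interval, and analyse log values paired by experiment, before setting wild type to 1. That should comfortably resolve a twofold effect. Label the axis as relative release of pelletable Arc, since Arc exported in vesicles could pellet whether or not it forms capsids. A gradient can support the assembly claim, but before saying a mutant still makes capsids, check it by EM alongside wild type, even if its release looks normal.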